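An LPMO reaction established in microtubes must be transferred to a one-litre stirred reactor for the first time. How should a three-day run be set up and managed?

Run it with a slow hydrogen peroxide feed and a little reductant, because air-driven rates transfer poorly from tubes. Keep your established pH, temperature, substrate loading and enzyme concentration, and rehearse at 50 to 100 mL if possible.

Use a clean glass vessel without brass or copper fittings. Stir just enough to suspend the solids, typically 150 to 300 rpm, and skip sparging, which causes foaming. Autoclave the buffer and substrate if they tolerate it, since three days invites contamination. Add enzyme, allow 30 minutes for binding, then add 1 mM fresh ascorbate.

Start peroxide at about 25 µM per hour for 1 µM enzyme, which is 0.5 mL per hour of 50 mM stock. Deliver it near the impeller and replace the stock daily.

Sample at 0, 1, 2, 4 and 8 hours, then twice daily, filtering immediately. Follow product, pH, peroxide and ascorbate, with microtubes alongside as a benchmark. Increase the feed only while product keeps pace and peroxide stays near zero, and never just before leaving overnight.

If peroxide accumulates or product levels off, stop feeding and replenish ascorbate if it is low. Otherwise, or should that fail, test fresh enzyme on withdrawn samples, with and without ascorbate, before dosing the vessel. Expect to reduce the feed as accessible substrate declines.

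Without a reliable pump, use headspace aeration and ascorbate additions as needed, accepting a slower reaction. If this stalls, test enzyme alone first. The enzyme can fail while enough reductant remains, and adding ascorbate with the fresh dose can lower the yield, probably through excess peroxide.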